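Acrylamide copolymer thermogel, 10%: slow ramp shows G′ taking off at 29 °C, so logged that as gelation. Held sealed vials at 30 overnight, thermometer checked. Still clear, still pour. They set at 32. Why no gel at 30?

Most likely 29 °C is where the chains start associating, and a network strong enough to hold in a vial only forms nearer 32 °C. Growing clusters and temporary junctions can raise G′ sharply while the sample remains liquid. Not every thermogel has a distinct pre-gel stage, so check yours as below. The overnight hold makes slow kinetics unlikely, and clarity tells you little because these gels can be clear.

The possibilities, likeliest first, are:

1. The takeoff precedes the gel point. Look at G″ in your existing run. If it still exceeds G′ at 30 °C, that supports a viscoelastic liquid or a barely formed gel. Replot on a log scale too, since takeoff may just be where G′ emerges from the noise.
2. There is a network at 30 °C, but it is too short lived or weak to support itself. G′ can exceed G″ at 1 Hz in something that pours over several seconds. A frequency sweep separates these: G′ falls away at low frequency for a transient network and levels off for a weak gel.
3. The rheometer sample was warmer or more concentrated than you thought. Check the sample with a thermocouple during heating and repeat with a solvent trap or oil seal. Thermal lag usually pushes the apparent onset higher, but a cup and bob may read low if its sensor trails the liquid. That depends on the setup and is unlikely on a slow ramp. Try fresh portions at 0.2, 0.5 and 1 °C/min, and use the slow range where the onset stops moving.

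For the next run, use the same batch as the vials and step from 28 to 34 °C in 1 °C increments. Hold for 10 minutes, or until G′ is steady, then sweep from 0.01 to 10 Hz at about 1% strain, within the linear range. The gel point is where tan δ becomes independent of frequency. If there is no clean point, use vial inversion in 0.5 °C steps with a fixed volume and a 30 second inversion.

Meanwhile, relabel 29 °C as “onset of G′ rise” and log gelation as between 30 and 32 °C by vial inversion.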